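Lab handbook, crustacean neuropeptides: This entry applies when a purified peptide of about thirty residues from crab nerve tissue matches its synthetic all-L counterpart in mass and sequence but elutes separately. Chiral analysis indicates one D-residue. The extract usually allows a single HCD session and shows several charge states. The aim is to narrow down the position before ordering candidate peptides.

1. Obtain a known central epimer and apply steps 2 to 4 at each abundant charge before using extract. Keep the charge that reveals its site. Choosing the lowest for its less mobile protons can erase the positional information, even with a perfect ladder. Without this standard, the higher abundant charge is only a guess.

2. Record twenty spectra each of sample and all-L peptide, starting at 20% normalised collision energy, because high energies wash out the contrast.

3. Match b and y ions within 10 ppm, separating charges, and divide by their summed intensity to cancel loading differences.

4. Subtract reference from sample for each y²⁺ ion, and use t-tests to distinguish gains from scatter. Independent reference runs should give differences near zero.

5. Take the strongest significant gain, y(n). For length N, order epimers across about three positions including N − n and N − n − 1, because cleavage increases just C-terminal to the inversion.

6. Treat flat profiles as inconclusive, because sites near the ends can be missed. The approach rests on one lipidated peptide, so synthetic confirmation is essential here.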